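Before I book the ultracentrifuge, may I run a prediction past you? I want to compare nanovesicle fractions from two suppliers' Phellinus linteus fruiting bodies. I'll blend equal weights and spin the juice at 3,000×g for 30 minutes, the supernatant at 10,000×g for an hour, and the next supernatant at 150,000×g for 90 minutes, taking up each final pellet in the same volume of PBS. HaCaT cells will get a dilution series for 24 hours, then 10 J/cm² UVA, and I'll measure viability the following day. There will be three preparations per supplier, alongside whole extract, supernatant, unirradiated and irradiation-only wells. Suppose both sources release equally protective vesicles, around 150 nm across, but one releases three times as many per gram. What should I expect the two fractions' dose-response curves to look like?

Let's ride along with the particles first. Could spores reach our final pellet and pose as the active material? A spore is several micrometres across and dense, so it should sediment during the 3,000×g spin, and any straggler then faces an hour at 10,000×g. We would need substantial carryover through both steps, which is implausible with careful decanting. A 150 nm vesicle mostly stays suspended until 150,000×g, and should be recovered with similar efficiency from either source.

Now we become a HaCaT cell. We spend 24 hours meeting vesicles, receive a burst of UVA-driven oxidative damage, and have a day to recover or die. What matters to us is how many vesicles arrived, and equal tissue weights and resuspension volumes preserve the threefold difference. Could brown fungal pigment simply shade us? It could if appreciable colour remained overhead, but the usual rinse and irradiation in clear buffer leaves little to absorb the light. Our unirradiated treated wells will also show whether the fractions themselves alter the viability signal.

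So we should expect two curves of the same shape, rising from the irradiation-only baseline, with the richer source shifted threefold towards lower doses, about 0.48 units on a log axis of fraction volume or starting tissue weight. Its 1:300 dilution should match the other's 1:100. Both should reach the same plateau if our series extends to saturation, and if we replot against vesicles per millilitre, they should superimpose.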